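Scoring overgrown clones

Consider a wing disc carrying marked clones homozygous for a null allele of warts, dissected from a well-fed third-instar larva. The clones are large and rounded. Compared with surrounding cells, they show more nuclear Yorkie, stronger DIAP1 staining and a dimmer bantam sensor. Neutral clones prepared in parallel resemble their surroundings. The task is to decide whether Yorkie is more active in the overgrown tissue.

The meaning of these markers depends on what was perturbed. They become unreliable when an experiment changes TOR signaling. Excess TOR activity suppresses DIAP1 protein and bantam together although Yorkie activity shows no detectable loss. TOR inhibition leaves pouch Yorkie more nuclear and less phosphorylated, yet less bound to its targets and less productive. Such experiments call for several transcriptional reporters, with enhancer occupancy to settle disagreements.

Here the mutation removes Warts, the Hippo pathway kinase that directly restrains Yorkie. The standard markers therefore apply, and ordinary clone scoring is sufficient.

Outline each clone using its genetic marker, and select nearby control tissue from the same region of the disc. Measure DIAP1, sensor fluorescence and the nuclear-to-cytoplasmic Yorkie ratio in unsaturated images. Divide each clone value by its local control, average within each disc, and compare with the neutral clones, treating discs as replicates.

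Because bantam represses the sensor, dimming indicates greater bantam activity. Together with increased DIAP1 and nuclear Yorkie, it supports the conclusion that Yorkie is activated in these clones.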